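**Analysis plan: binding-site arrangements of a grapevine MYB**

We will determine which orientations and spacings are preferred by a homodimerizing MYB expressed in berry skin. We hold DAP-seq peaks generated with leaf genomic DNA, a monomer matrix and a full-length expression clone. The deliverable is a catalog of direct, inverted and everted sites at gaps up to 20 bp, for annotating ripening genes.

Our priority is to learn tight dimer motifs whole, without imposing the monomer on either half. Closely packed subunits can read different bases, so consensus pairing could overlook the leading arrangement.

We will derive matrices de novo from long-insert SELEX with full-length protein, then scan real and shuffled peaks at p = 0.00001. An enriched matrix with a divergent half must lose most matches when that half's informative bases are changed. Few such sites are thoroughly validated, so gel shifts will follow. No tight arrangement will be recorded as absent before these checks.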